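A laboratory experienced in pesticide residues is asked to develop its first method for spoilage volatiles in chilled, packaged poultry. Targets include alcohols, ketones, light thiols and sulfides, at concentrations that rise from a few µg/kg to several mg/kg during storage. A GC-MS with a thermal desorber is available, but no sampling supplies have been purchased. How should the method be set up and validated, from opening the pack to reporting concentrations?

Use dynamic headspace sampling onto sorbent tubes, with matrix-matched calibration. The main differences from pesticide work are that analytes escape or react during preparation, and the bacteria keep producing them.

1. Buy inert-coated multibed tubes specified for light sulfur compounds, storage caps, purge vessels and inert tubing. Tenax alone retains methanethiol poorly. Steel-cored sorptive probes, even carbon-containing ones, can miss it and may inflate polysulfides, possibly through oxidation on the steel. Obtain a certified methanethiol gas standard and labeled internal standards, ideally one per compound class.

2. Keep packs at 4 °C and use at least three fresh packs per time point. If pack gas is of interest, sample it through an adhesive septum before opening.

3. Dice the meat cold with a consistent proportion of surface tissue, seal 5 g in a vessel, and add internal standards through the septum.

4. As a starting point, equilibrate for 10 minutes at 30 °C, then purge with nitrogen at 25 mL/min for 10 minutes. Dry purge briefly and analyze the same day.

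5. Desorb at about 250 °C, within the sorbent limits, through a sulfur-compatible focusing trap onto a thick-film 624-type column starting at 35 °C. Acquire scan and SIM data. Cover the range with separately calibrated low and high splits, using re-collection if available or duplicate portions otherwise.

6. Calibrate with spiked fresh poultry at six or more levels, correcting for its native background. Check slopes by standard addition to spoiled meat, because the matrix changes.

7. Validate at three levels with five replicates on three days. Reasonable goals are 70 to 120% apparent recovery and RSDs within 20%, with the lowest passing level as the LOQ. Test blanks, packaging background, carryover, holding time and breakthrough using two tubes in series.

8. Report µg/kg wet weight with uncertainty and storage history.

Before full validation, run methanethiol alone and look for dimethyl disulfide and trisulfide formed during analysis. If gentler desorption does not control conversion, measure thiols by static headspace with a gastight syringe, or report thiols and polysulfides as semiquantitative. Static headspace also suits abundant ethanol.

Another fallback for trace methanethiol and polysulfides is a thin-film SPME device and one glass-jacketed PDMS stir bar, sharing a static headspace for about 150 minutes at 40 °C and desorbed together. Results with this pair and with probes vary between labs, so check poultry spiked near 10 µg/kg before committing, and confirm that the warm extraction does not itself generate spoilage volatiles.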